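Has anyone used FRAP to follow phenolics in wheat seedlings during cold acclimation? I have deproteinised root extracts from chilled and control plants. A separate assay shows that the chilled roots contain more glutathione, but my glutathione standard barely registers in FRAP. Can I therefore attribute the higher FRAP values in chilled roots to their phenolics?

Block the thiols before comparing treatments: add mercury(II) acetate at 2.5 times the molar thiol content, then the FRAP reagent. Mercury is very poisonous and needs hazardous-waste collection.

Glutathione can amplify phenolic signals while scarcely registering itself. At two thiols per phenol, expect around double, and almost fivefold for some thiol–phenol combinations. Simple electron counting can understate this artefact, which might explain your whole difference.

Extracts may behave differently from standards, so confirm that masking cancels a glutathione spike. To count thiols and phenolics together, switch to CUPRAC, where they add properly.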